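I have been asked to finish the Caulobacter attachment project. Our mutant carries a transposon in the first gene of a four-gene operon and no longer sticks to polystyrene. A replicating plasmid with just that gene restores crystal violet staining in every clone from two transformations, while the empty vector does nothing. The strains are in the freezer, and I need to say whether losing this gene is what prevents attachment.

Check downstream expression and the locus in the rescued clones before crediting the gene. My plasmid could have recombined with the chromosome and reactivated the other three genes, even in every clone. How often this happens is unknown.

I will measure those transcripts by RT-qPCR in the attachment cultures, including wild type, mutant and empty vector. I will also test for repair with primers outside the cloned region, and for integration by vector-to-chromosome PCR. If downstream genes stay silent, my gene suffices. If they return, rescue only implicates the operon.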